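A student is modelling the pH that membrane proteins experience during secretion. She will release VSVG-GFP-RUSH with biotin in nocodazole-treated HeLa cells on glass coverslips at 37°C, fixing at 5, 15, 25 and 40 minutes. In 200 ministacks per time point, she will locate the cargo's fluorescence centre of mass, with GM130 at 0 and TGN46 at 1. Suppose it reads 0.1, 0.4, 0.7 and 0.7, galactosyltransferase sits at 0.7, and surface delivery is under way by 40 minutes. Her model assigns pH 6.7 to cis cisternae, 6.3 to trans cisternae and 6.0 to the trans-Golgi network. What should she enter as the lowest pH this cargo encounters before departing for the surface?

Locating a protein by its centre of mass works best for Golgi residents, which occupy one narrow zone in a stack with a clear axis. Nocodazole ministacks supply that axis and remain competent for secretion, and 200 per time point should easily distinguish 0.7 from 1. Does the cargo also occupy one narrow zone? Only if it all leaves the ER within a time much shorter than it takes to cross the stack. Biotin gives a common start but no cutoff, so at 40 minutes the first cisterna could still be filling while earlier molecules gather in the trans-Golgi network. Three parts at GM130 to seven at TGN46 gives exactly 0.7. Surface delivery shows that cargo is draining out, and continued supply could keep those proportions steady. Matching galactosyltransferase is weak evidence, because any mixture of the two ends must land somewhere among the cisternae.

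Thus the plateau cannot overturn the conventional route through the network, although it doesn't prove that route either. Findings on the exit site differ between laboratories, and no argument from these averages will settle it for her cells. That takes a view of the distribution itself.

She should enter pH 6.0 for now, treating passage through the network as likely but untested. Because the plateau may conceal two pools, she should check a 40-minute sample by immunogold electron microscopy for cargo accumulating beyond the last cisterna.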